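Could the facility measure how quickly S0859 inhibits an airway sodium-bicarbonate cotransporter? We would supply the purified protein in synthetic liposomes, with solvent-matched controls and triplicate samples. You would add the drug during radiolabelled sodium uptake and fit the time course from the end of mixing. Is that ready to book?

Solvent effects on the membranes are the common worry, and your matched controls cover them. Assigning a whole response to one inhibitor's target also gives me pause, because a second target can contribute unseen. TPEN, used to remove cellular zinc, takes copper too and confuses their roles.

In bronchial cultures, S0859 briefly raises short-circuit current even under CFTR block, obscuring the onset of inhibition. Sensitivity to CaCCinh-A01 suggests that calcium-activated chloride channels are responsible. Whatever its identity, that response needs cellular transport machinery feeding the readout, and your liposomes contain only the cotransporter. You therefore need no channel blocker, discarded early window or subtracted transient. Book the run, and we'll fit from the end of mixing as you propose.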